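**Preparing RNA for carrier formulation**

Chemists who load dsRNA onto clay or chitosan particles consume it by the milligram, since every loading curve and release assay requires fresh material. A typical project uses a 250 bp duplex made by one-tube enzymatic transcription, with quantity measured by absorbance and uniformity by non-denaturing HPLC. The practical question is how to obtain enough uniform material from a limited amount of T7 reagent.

Promoter orientation matters most. The familiar convergent template, with one target between opposing promoters, is about three- to sevenfold less productive than a divergent one, apparently because polymerases impede each other. Arrange the insert as target, leftward promoter, 225 bp spacer, rightward promoter and target, keeping sense on top in both copies. Flank it with triple terminators, linearize the backbone, and treat the transcription products with DNase and RNase T1 before purification. Trimmed, terminated products show fewer late, multimer-like peaks than run-off products. Because supporting evidence is limited, verify yield in a small reaction.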